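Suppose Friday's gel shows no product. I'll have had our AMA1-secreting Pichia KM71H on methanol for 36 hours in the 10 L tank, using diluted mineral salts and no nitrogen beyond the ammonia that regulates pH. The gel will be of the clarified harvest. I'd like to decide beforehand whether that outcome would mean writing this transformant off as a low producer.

What reaches harvest is whatever was secreted minus whatever was broken down, and here proteolysis can abruptly take all the AMA1. A blank therefore wouldn't establish low production. I need ammonium readings and reducing gel samples every few hours, looking for a band that arrives and then vanishes. If it does, I'll see whether starting with 5 g/L ammonium chloride helps, beside 5.5 g/L sodium chloride and no addition, trusting the comparison only if the untreated culture loses product again. Until then, I'm keeping the transformant.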